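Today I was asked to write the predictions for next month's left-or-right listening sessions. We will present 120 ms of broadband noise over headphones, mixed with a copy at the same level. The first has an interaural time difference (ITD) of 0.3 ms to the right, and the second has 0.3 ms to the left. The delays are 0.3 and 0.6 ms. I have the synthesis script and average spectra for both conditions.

Both conditions are stronger on the left around 500–750 Hz, so it would be easy to write "left" twice. What I really need is whether that advantage holds everywhere.

At the shorter delay, the copies coincide in the left ear, giving a gain of 2 at all frequencies. The right ear can never beat that. I predict left, toward the lag.

At the longer delay, with f in kHz, the right gain is 2|cos(0.9πf)| and the left is 2|cos(0.3πf)|. Left wins near 0.56 kHz, but right wins near 1.1 kHz, and the swapping continues. Such conflicting levels should count for little, leaving timing to decide. I must not mistake neutral average phase for an uninformative overlap. Noise swells and fades within each auditory filter, and the swells tend to carry leadward ITDs. Extra weight on those moments is a plausible reason for the lead to prevail. I predict right.

The behavioral support covers only 0.25 ms ITDs, so I will pilot both delays and a few between them to locate our reversal.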